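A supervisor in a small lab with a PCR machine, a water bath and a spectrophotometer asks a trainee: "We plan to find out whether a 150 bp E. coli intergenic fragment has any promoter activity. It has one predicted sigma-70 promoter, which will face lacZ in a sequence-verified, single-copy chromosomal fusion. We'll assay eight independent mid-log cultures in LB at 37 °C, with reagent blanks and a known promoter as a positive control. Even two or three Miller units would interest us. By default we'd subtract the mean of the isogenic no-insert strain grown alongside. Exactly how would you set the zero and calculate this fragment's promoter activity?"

At two or three Miller units, the zero has to represent what this particular fusion would produce if its promoter were silent. Reagent blanks cover spontaneous ONPG hydrolysis, spinning out debris removes scattering, and eight cultures should give reasonable precision with long incubations. Single-copy integration removes plasmid copy-number variation, and the positive control shows that the assay works. None of those establishes that the no-insert strain has the right background.

That background comes partly from upstream transcription reading into lacZ. Inserting 150 bp changes the leader of those transcripts and can alter their termination, stability or translation. The fragment could therefore add a few units without initiating any transcription, or reduce readthrough enough to hide a real promoter. That would hardly matter for a strong promoter, but here it could be the whole signal, and more replicates would only measure the bias more precisely.

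Reversing or scrambling the fragment would change the leader too. A much closer match is the same fragment with two or three substitutions destroying the predicted −10 element, including its conserved A at −11 and T at −7, chosen to avoid creating another promoter. With only one predicted promoter, that is a manageable PCR mutagenesis job.

I would therefore set the zero with that mutant, sequence-verified at the same chromosomal site, growing eight cultures alongside the eight intact fusions. For each cleared reaction, I would calculate 1000 × A420 divided by the product of minutes, culture volume in mL and OD600, after subtracting an equally incubated reagent blank. Activity is the intact mean minus the mutant mean, with a 95% confidence interval using both groups' variances. An interval above zero supports activity from the predicted promoter, while one spanning zero gives an upper limit for it without excluding an unpredicted start elsewhere. Subtracting the no-insert strain carries too much risk of creating or erasing an effect this small.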